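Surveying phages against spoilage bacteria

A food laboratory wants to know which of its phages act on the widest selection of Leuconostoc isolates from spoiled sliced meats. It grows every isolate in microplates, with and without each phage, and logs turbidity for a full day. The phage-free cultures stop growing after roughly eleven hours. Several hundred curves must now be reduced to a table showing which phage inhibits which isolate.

Breadth should be scored over a fixed period of 0–24 hours. The customary virulence index ends when the control stops growing, and so overlooks any phage that lyses afterwards. Compute R = infected area/control area across the whole period, and accept R < 0.8 as inhibition if control scatter is clearly smaller. Speed is a second quantity, given by the time at which the cumulative ratio first crosses that threshold. Evidence for late lysis is narrow and comes from another host, so examine the traces, and try a longer incubation if infected cultures are still falling relative to controls at the end.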